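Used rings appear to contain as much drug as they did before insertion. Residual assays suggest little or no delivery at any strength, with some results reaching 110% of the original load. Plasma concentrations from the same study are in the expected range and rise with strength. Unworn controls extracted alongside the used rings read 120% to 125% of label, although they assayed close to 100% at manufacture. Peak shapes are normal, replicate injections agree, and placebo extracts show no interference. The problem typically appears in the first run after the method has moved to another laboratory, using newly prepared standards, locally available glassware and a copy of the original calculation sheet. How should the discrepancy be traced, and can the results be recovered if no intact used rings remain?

The likeliest explanation is a calibration or calculation error inflating the whole run by 20% to 25%, and the results are probably recoverable. The controls reveal the bias, while the plasma confirms delivery. A ring reading 110% really holds about 90%.

Preserve all extracts, standards and ring fragments, then check these causes in order:

- The new standards may be too weak, through incomplete dissolution, a dilution error or degradation. Prepare two independently weighed stocks, confirm that they agree within 2%, and inject them beside the suspect standard. A response of about 80% to 83% of expected would explain the discrepancy.
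- The sheet may not match the bench work. Using a 200 mL extraction flask where it assumes 250 mL gives exactly 125%. Inspect the actual glassware and calculate one control by hand from raw areas, checking for inherited standard weights and purity or salt factors. This takes minutes, so do it while the stocks dissolve.
- The extracts may have concentrated through evaporation past poorly fitting stoppers. Weigh vessels before and after a repeat extraction, then seal properly and make up to volume at room temperature.

If all three pass, exchange standards and extracts with the original laboratory to separate preparation from measurement.

Recovery does not require intact rings. A documented volume or formula error can be corrected from the existing peak areas. For a faulty standard, reassay retained extracts if they are stable, or establish the standard's true concentration and recalculate. Extracted fragments only reveal what the first extraction missed.

If only the data survive, divide each used result by the mean for unworn controls from the same batch and run to estimate the fraction remaining. Report this as an estimate that assumes a shared proportional bias, alongside the original values. Losses of only a few percent may disappear in the control scatter.

Before the next run, require unworn rings to assay correctly before anyone cuts a used one.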